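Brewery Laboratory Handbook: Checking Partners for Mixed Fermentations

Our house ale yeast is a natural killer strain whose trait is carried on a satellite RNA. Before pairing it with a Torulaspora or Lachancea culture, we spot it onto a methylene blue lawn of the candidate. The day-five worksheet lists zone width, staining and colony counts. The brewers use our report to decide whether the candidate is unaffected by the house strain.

1. Include a cured house strain, verified to lack the satellite and killing activity. Nutrition and temperature can alter cell shape, so a ring implicates the toxin only when this control has none.
2. Keep apparently negative plates. All three worksheet entries reflect inhibition or death, and can look normal in a yeast that later forms a white, raised halo of elongated cells.
3. Log rings separately, because they pass easily for thick lawn. Time the last reading by a known halo-forming pair. Failing that, try alternate days for two weeks, which is an untested schedule.
4. Sample lawn beside both spots and far away into buffered saline, even without a ring. Calculate elongated cells divided by normal cells, using a counting chamber and one shape rule so that samples are comparable.
5. Compare about ten independent replicates, using Welch's t-test for unequal variances. Whether brewing yeasts respond this way is unknown, so each candidate needs checking.
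6. Report inhibition, death and morphology individually. If late readings or microscopy were omitted, enter "no killing detected; morphology not assessed," since survival does not establish that a partner is unaffected.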